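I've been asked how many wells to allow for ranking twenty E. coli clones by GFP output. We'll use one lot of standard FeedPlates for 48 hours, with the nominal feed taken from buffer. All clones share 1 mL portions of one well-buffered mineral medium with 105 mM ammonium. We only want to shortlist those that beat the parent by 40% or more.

Lot differences would be most people's concern, but we have just one lot. What catches my eye is a feed figure borrowed from a simpler liquid, which can mislead whenever a missing ingredient affects the dispenser. Ammonium does that to these plates, roughly halving measurable glucose, so our nominal feed will be about twofold high.

To spoil a ranking, though, the reduction would have to differ between clones. It is flat from about 20 to 105 mM, and growth on the 5 mg or so of glucose supplied will consume only a few tens of millimolar ammonium at most. Every well stays on that plateau, and the nominal feed never enters a clone-to-parent ratio.

I can therefore plan around ordinary scatter, including about 10% in release between wells. I'll give each clone four wells and the parent eight, randomise their positions, and rank the means as usual.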